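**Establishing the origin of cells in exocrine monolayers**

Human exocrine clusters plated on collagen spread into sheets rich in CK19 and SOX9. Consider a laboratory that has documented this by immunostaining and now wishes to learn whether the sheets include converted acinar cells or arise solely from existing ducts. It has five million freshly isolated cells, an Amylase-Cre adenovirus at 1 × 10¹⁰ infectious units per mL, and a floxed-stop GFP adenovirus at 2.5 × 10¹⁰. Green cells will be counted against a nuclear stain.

The most consequential choice is the temperature of transduction. At 37°C, amylase expression collapses by several orders of magnitude over ten days, and the decline is already under way during vector delivery. Conventional infection therefore leaves many acinar cells unmarked. At 4°C, the differentiated state persists and adenoviral transduction remains possible, so exposure can be prolonged. Cre is probably produced in the interval between rewarming and promoter shutdown.

1. Begin on the day of isolation with two PBS washes, allowing the clusters five minutes to sediment. Dissociation is unnecessary.
2. Replace the PBS with precooled, serum-free Advanced RPMI plus antibiotics.
3. Supply 100 infectious units of each virus per cell. Stock volume equals 100 × cell number ÷ titre, giving 50 µL of Cre vector and 20 µL of reporter here.
4. **Hold at 4°C overnight.** A refrigerator running at 4–8°C is adequate, but a three-hour exposure is no substitute.
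5. Remove unbound virus by washing. Add about 10 mL of medium with 5% fetal bovine serum per 100 µL of sediment.
6. Plate at 37°C and renew the medium at two-day intervals.
7. Count after approximately five warm days, as reporter synthesis is negligible in the cold.

Expect up to about three labelled cells in ten. The evidence base is narrow, and each laboratory should compare both overnight temperatures using a single donor's tissue. A constitutive GFP vector tests delivery independently of the amylase promoter, while the reporter by itself measures leak. Acinar specificity must be established early, while amylase is detectable. With these controls satisfied, green cells expressing CK19 and SOX9 indicate acinar origin.

Tissue that cannot be labelled promptly should be refrigerated in serum-containing medium. A week's wait costs some efficiency, and storage beyond ten days brings necrosis. Prolonged cold also injures islets and may elevate NGN3, so endocrine work requires controls matched for chilling. The approach does not carry over to lentivirus and is untested with other promoters or cell types.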